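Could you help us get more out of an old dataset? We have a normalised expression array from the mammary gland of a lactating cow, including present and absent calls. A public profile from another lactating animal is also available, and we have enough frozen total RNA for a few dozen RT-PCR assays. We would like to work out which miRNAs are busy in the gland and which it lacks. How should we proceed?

An abundant miRNA tends to reduce its target mRNAs, leaving them collectively low within a profile. The reverse inference does not hold: miRNAs whose targets sit high are not detectably rarer than those whose targets are unshifted. High sets tend to have long, GC-poor 3′UTRs and may owe their level to gene properties. Your array can therefore nominate active miRNAs, but finding missing ones takes direct measurement.

1. Keep the genes called present and take log expression.
2. Assign conserved seed-match predictions, such as TargetScan's. Merge miRNAs by seed family, retaining families with more than 50 expressed targets.
3. Pool all expressed predicted targets to form the background.
4. Test each family for lower expression with a one-sided Wilcoxon rank sum test and a one-sided Welch t-test.
5. Divide the number of its targets below the background median by the number above, and rank these ratios.
6. Shortlist families supported by at least two of the three methods, using p < 0.1 for the tests and a similar number of top ratios. Record all others, however high their targets, as showing no detected repression.
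7. Rerun with random target sets and with the public profile. Compare 3′UTR length and GC content among lowered, unshifted and raised sets.
8. Spread your RT-PCR assays over all three groups, and compare each shifted group separately with the unshifted one. An overall correlation could arise from the lowered group alone.
9. To establish that a candidate causes its signature, inhibit it in mammary cells and check that the signature selectively disappears relative to controls.

This is a permissive screen, so expect only modest agreement with measured abundance, including misses and false alarms. It cannot distinguish family members or see purely translational repression. Its support comes from mouse and human tissues, which makes your assays an important check in cattle.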